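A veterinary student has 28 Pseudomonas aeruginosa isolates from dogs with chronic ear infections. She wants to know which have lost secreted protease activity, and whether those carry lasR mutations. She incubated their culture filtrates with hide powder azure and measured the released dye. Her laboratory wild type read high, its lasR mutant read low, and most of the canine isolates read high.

**1. Can she score the high readers as intact?**

She cannot yet. Hide powder can give a normal signal from a lasR mutant that has lost roughly two thirds or more of its activity against casein and elastin. Her controls show only that hide powder works in that one genetic background.

**2. What should decide the score?**

Casein and elastin should decide it together. She should dilute replicate filtrates to the same harvest OD600 equivalent, then measure clearing on skim milk agar and dye release from Elastin-Congo Red at 495 nm. Wild-type dilutions convert both readings to relative activity. Without seeing the isolates' genotypes, she sets each cutoff between proficient and deficient controls. Two retained activities mean intact, and two low activities mean reduced, whatever the hide result. Borderline or split results are repeated, and lasting splits are reported by substrate.

**3. How many canine isolates will change category?**

That cannot be predicted, because the evidence is limited and may not carry over to dogs. She can find out by testing the same filtrates on all three substrates.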